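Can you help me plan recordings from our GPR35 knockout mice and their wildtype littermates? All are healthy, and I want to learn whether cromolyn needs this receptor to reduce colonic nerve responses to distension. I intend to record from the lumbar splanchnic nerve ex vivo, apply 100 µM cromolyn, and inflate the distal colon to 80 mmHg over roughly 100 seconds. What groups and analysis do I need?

A quick run would suggest that cromolyn does nothing even in wildtypes, leaving no effect for the knockout to lose. In isolated mouse colon, your proposed inflation reveals no detectable inhibition by cromolyn or the NK1 antagonist aprepitant. Each takes about a third off the overall response to a slow rise to 120 mmHg.

Within each genotype, allocate separate colons to vehicle, 100 µM cromolyn and 10 µM aprepitant. The last group checks that NK1-dependent firing is present. Include atropine and nifedipine, both at 10 µM, close the outflow, and run two reference ramps to 40 mmHg at 1 mL/h. Start treatment and maintain it through one ramp from 0 to 120 mmHg at that rate. Express firing above baseline as a percentage of the second reference peak, then calculate the area under each pressure-response curve.

Cromolyn also stabilises mast cells, and its route of action on this ramp isn't established, so the knockout could go either way. Answer your question by comparing the cromolyn-versus-vehicle difference between genotypes.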